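How can a peptide seem to bind far more metal than it has room for? X-ray scattering can measure the metal in peptide aggregates grown in excess lanthanide salt. Calling it all "bound" greatly inflates the ratio, probably because the aggregates also accumulate salt, which subtracting a salt solution doesn't remove. In general, a measurement can be correct while including material that its name leaves out.

**Practice problem**

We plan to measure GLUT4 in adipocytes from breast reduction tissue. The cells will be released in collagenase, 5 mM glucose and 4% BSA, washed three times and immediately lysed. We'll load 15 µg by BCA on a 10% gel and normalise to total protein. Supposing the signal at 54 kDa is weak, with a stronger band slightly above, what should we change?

**Match the parts**

Here too, everything retained with the sample is counted as one thing, so retained medium will raise the figure.

| Role | Aggregates | Adipocytes |
|---|---|---|
| Measured | All metal | All protein |
| Wanted | Bound metal | Cell protein |
| Extra | Probably salt | BSA |
| Inadequate blank | Salt solution | Lysis buffer |

The lanes would hold less than 15 µg of cell protein, making expression look low. The upper band needs a separate fact: antibodies can stick to albumin at 60–65 kDa.

**What to change**

The salt is handled by modelling it separately, but arithmetic cannot remove a false band. Nor do three extra washes cure either fault. Because these cells go directly into lysis buffer, repeat the isolation with no BSA anywhere, including the collagenase step. Process half of one specimen each way and compare yields, as support for equal recovery is slight. Then probe for BSA. If albumin explains the upper band, both should vanish together.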